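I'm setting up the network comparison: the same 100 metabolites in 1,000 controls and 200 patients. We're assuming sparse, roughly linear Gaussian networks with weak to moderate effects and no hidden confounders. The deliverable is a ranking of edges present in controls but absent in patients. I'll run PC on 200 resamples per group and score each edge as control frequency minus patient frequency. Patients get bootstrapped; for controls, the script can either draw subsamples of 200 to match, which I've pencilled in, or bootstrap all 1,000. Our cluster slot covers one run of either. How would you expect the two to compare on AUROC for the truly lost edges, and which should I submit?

A truly lost edge starts as a partial correlation in controls, and it earns a positive score only by surviving every conditional independence test PC puts it through. Take a strength of 0.15. Its expected Fisher statistic is about 2.1 with 200 people and 4.7 with 1,000. At an illustrative alpha of 0.01, the threshold is 2.6, so the smaller sample usually drops it, while the larger usually keeps it. In patients, that edge appears only by chance whichever option you choose. Matching therefore shrinks the one term that carries its signal, pushing it towards the pairs that were never connected. Averaging over subsamples recovers some information, since all 1,000 controls eventually contribute, but a rarely selected edge is still easily swamped by noise in the patient frequency.

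What matching buys you concerns shared edges. A weak edge present in both groups may be found reliably in 1,000 controls and missed in 200 patients, making it look lost. That is a real risk, especially near the top of the ranking. However, matching reduces it by making the controls equally insensitive, and adds no information about whether patients have the edge. Nor does it fully equalize the procedures, because bootstrapping patients produces more spurious selections than drawing 200 distinct controls. Bootstrapping the controls adds some spurious selections too, though these should mostly be less frequent than real edges at that sample size.

The balance depends on what AUROC counts. You have 4,950 pairs, and sparsity means that the great majority of negatives are absent from both networks. If, say, 150 edges are shared, they make up only about 3% of the negatives, which limits the damage from misranking them. Lifting weak lost edges above thousands of empty pairs affects nearly every comparison. Strong effects would make the extra power redundant, and a dense network would make shared edges more costly, but your assumptions exclude both.

I would expect the full control sample to give the higher AUROC, by a margin that depends on how weak the edges are. Submit the bootstrap of all 1,000.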